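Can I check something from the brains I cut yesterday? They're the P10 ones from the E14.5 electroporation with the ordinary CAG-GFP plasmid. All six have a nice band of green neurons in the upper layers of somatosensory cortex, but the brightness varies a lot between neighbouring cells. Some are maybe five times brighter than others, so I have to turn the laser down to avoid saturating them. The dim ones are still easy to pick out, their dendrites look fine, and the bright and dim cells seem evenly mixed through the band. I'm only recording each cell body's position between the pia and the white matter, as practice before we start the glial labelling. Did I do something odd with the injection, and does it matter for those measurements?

No, that's normal, and it doesn't matter for your measurements. Electroporated progenitors take up different amounts of plasmid, which is then diluted as they divide, so fivefold differences between neighbours are unremarkable. A good upper-layer band in all six brains is just what you want from E14.5.

Count every identifiable cell regardless of brightness. Set the laser so the dim ones stay clear, since a little saturation is harmless for position as long as neighbouring cell bodies don't merge.

Record each position as a fraction of the distance from pia to white matter, measured perpendicular to the pia, so that sections of different cortical thickness are comparable. A DAPI counterstain makes both boundaries easier to place.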